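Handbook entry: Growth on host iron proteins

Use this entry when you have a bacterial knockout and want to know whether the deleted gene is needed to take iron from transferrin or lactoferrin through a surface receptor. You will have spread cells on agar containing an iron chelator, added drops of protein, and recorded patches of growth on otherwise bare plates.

1. Plate wild type and a known receptor-null mutant across several chelator concentrations. The lowest level that clears the background can still allow receptor-independent growth at the drop, making essential genes look dispensable.
2. Keep only levels where that mutant fails and wild type grows strongly, because growth there requires the receptor.
3. Calibrate each protein separately, since lactoferrin holds iron more tightly than transferrin.
4. Test your knockout at both ends of the retained range, beside the receptor mutant. High concentrations alone can make an accessory gene look essential.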